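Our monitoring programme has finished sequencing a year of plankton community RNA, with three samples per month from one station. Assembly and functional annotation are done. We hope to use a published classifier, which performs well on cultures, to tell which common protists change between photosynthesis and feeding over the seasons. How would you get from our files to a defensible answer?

The decision that needs most care is how you sort transcripts into species. Each bin collects only sequences resembling its reference, so an incomplete reference makes active genes appear idle. That can be enough to add or remove a seasonal pattern. Cultures need no such sorting, which is why the published accuracy cannot reassure you. Bootstrapping would leave the same holes in place.

First, obtain at least two databases, such as PhyloDB and EukProt. Look up your common species, add transcriptomes for local ones that are absent, and list overlapping sources, because these make agreement less independent.

Second, search your proteins against each database on its own, changing no settings. You can begin with best hits over 90% identity, but that figure has not been validated.

Third, make one Pfam expression profile per species, sample and database. Keep the classifier's features, fill absences with zeros and reuse its training scaler. Observe its completeness rule, for instance more than 800 expressed Pfams.

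Fourth, let each month's eligible samples vote, separately for each database.

Fifth, display the results in paired rows, giving conflicts and data shortages different colours. This is your central figure. Label any switch found in a single row unresolved, and inspect the contigs and model features behind it.

Sixth, calculate monthly KEGG pathway sums in transcripts per million for every bin. Contrast photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy, bearing in mind that algae break down their own material too.

Finally, test even the matching calls against those sums and natural history. Both databases can label a known grazer phototrophic, and a mixotroph may never receive a mixotrophic label.

Present only shifts that pass both the database and pathway checks, as predictions awaiting feeding measurements. How common reversals are is poorly known, so make the comparison for every species you report.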